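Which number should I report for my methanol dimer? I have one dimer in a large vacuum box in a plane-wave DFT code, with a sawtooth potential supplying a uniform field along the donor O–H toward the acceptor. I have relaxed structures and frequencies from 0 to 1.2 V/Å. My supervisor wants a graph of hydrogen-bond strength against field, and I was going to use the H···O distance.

Graph the binding energy, because that distance can stall while the field strengthens the bond. Relax each methanol alone in the same box and field, dipole aligned, and calculate D(F) = E_donor(F) + E_acceptor(F) − E_dimer(F). Larger D means stronger binding. Zero-field monomers would make their own stabilization look like bonding.

Support D with the donor O–H red shift, using lone methanol as a control. Expect qualitative agreement above roughly 0.5 V/Å. Near that field, the stretch can fall while binding stays flat or slightly weakens. Evidence covers few dimers, so locate your own onset and trust D wherever they disagree.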